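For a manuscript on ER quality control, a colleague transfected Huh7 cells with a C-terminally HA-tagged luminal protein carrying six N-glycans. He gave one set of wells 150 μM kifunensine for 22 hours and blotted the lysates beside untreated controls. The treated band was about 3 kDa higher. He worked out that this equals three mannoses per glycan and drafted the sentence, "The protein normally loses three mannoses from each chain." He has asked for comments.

Converting a shift into a mannose count is common practice, but it assumes that the polypeptide is identical in both lanes. A retained signal sequence of 20–40 residues would add around 2–4 kDa and could explain this entire gap. With EDEM1, whose signal is removed slowly, long kifunensine treatment can leave a shift that deglycosylation does not erase. Delayed cleavage has not been established as the cause, and the behavior may not generalize, so he should check his own protein.

I recommend that he review its signal processing and repeat the blot with four denatured samples: untreated, untreated plus PNGase F, treated plus PNGase F, and treated. Once digestion is confirmed to be complete, the middle lanes provide the test. If they align, he can attribute the shift to N-glycans. Otherwise, the outer gap minus the inner gap estimates the sugar contribution, and signal retention becomes a hypothesis for direct N-terminal analysis.

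For now, the sentence should read, "The protein migrated more slowly after treatment, which could reflect altered glycan or polypeptide processing."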